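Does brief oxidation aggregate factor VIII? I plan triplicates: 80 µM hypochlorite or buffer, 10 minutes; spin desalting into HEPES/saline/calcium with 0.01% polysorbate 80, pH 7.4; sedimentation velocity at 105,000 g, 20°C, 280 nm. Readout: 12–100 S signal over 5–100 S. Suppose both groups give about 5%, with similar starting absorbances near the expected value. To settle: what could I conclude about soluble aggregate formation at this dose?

Let's follow the protein from tube to cell and ask where an aggregate could go missing. First we have the spin column, which might retain sticky oxidised aggregates and leave a deceptively clean sample. Suppose oxidation aggregated an extra fifth of the protein and the column caught it. We would then start with roughly 20% less absorbance in the treated cells. Instead, both groups are similar and near the expected value. Hidden loss is therefore limited to our absorbance precision, perhaps a few percent, unless an oxidation-induced absorbance change happened to offset it closely, which is unlikely.

Next, could aggregates outrun the scans? At 105,000 g, a 100 S particle moves roughly 0.6 mm per minute, so we have around twenty minutes to see it cross the cell. Prompt scanning covers our window. Much larger particles could pellet during acceleration, but any substantial amount would leave a deficit in the first plateau.

So we can conclude that 80 µM hypochlorite for ten minutes, in this reaction mixture, produced no detectable increase in soluble 12–100 S aggregates above the roughly 5% background. That applies to aggregates that persist after buffer exchange, with a rough sensitivity of a few percentage points. The protein may still be oxidised or less active, but it has not appreciably aggregated.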